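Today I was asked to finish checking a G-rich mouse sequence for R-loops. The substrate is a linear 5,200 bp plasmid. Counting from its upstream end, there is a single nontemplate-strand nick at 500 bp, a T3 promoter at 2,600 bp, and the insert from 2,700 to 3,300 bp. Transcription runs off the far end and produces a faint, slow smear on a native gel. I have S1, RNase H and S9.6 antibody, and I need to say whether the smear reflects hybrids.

I should first consider whether the nick matters. When an R-loop begins at a nontemplate nick, the displaced strand can peel off and pair with itself. RNase H then uncovers a template gap, and S1 cuts more.

This nick, though, is 2,100 bp upstream of the promoter, and the DNA is linear, so the polymerase cannot come around to it. Any strand displaced in the insert stays anchored at both ends and should reanneal once the RNA is gone. The standard control applies.

I will treat transcribed and untranscribed DNA with RNase H or buffer, then incubate each with or without S1 and run a native gel. Because S1 can cut opposite any nick, I will use a dose that barely affects the untranscribed sample. Faint 500 and 4,700 bp products shared with that sample will count as background.

If RNase H removes the smear, the S9.6 supershift and any transcription-dependent S1 sensitivity, I will report R-loops. I see no reason to add a search for folded flaps.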